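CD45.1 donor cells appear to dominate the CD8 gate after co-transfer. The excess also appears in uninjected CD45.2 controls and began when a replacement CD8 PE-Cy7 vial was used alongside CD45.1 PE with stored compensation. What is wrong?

This is almost certainly undercompensated spillover from CD8 PE-Cy7 into the PE channel. Uninjected CD45.2 mice have no donor cells, so their CD45.1 signal must be an artifact. PE-Cy7 always emits some light as plain PE, and the amount varies between lots and rises as the tandem degrades. Your stored matrix fits the old vial, so cells stained with the new one look CD45.1 positive.

To confirm it, stain uninjected spleen with the full panel minus CD45.1 PE and apply the stored matrix. The CD8 cells should still appear PE positive, probably along a diagonal with the brightest CD8 cells highest in PE. If the signal disappears, check the CD45.1 antibody's titration and the control mice's allotype instead.

The fix is to run fresh single stains and recalculate compensation, using the exact PE-Cy7 vial that goes into your samples. Controls should be at least as bright as the samples and get the same fixation and light exposure. Check that CD8 positive and negative lymphocytes have matching PE medians in the single stain, then verify the panel on a known mix of CD45.1 and CD45.2 cells.

If the correction is very large or drifts during a session, the tandem is probably degrading. Replace the vial, keep samples cold and dark, and wash out fixative promptly. Never freeze the antibody. If separation remains poor, move CD8 to a non-tandem dye such as BV421 or APC. Staining for CD45.2 as well helps, because this artifact then shows up as an obvious double positive population.

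Your existing files are probably recoverable, since compensation can be changed after acquisition. Apply a new matrix acquired at the same settings, and accept it only if that day's uninjected control has an essentially empty donor gate. Reanalyze every run since the vial changed, and repeat any that fail this check rather than just moving the gate.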